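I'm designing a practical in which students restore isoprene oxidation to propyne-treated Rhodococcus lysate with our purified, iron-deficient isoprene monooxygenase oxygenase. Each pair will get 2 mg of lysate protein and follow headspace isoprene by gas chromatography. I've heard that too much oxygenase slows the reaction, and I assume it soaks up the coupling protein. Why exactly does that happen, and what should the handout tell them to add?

Most instructors would first try a big dose to guarantee a visible result. Yet 0.25 mg of oxygenase per mg of lysate protein gives incomplete recovery, while about 0.1 mg per mg brings back the original rate.

Your explanation is plausible, but teach it as a hypothesis. Surplus oxygenase may monopolize coupling protein, though competition from inactive, iron-free molecules could produce the same drop.

Rehearse with 0, 0.025, 0.1 and 0.25 mg per mg in duplicate, at constant volumes, beside mock-treated lysate. Write the handout around 0.2 mg of oxygenase per pair.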